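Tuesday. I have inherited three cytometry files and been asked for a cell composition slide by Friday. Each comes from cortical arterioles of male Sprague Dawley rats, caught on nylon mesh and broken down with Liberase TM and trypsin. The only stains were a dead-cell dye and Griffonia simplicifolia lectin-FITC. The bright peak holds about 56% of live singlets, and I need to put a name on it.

This lectin stains smooth muscle in rat arteriole digests made this way, and the CD31-positive endothelium stays dark. My mouse-brain habit of writing "endothelial" would probably misname the entire peak. I'll label the 56% "lectin-positive, presumptive vascular smooth muscle" and leave endothelium blank until I have CD31 data.

The evidence is slim and other groups' experience is mixed, so I'll stain the next digest with lectin-FITC plus anti-CD31-PE. Separate populations would support my label. Heavy overlap would mean I can't name these cells from lectin alone.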